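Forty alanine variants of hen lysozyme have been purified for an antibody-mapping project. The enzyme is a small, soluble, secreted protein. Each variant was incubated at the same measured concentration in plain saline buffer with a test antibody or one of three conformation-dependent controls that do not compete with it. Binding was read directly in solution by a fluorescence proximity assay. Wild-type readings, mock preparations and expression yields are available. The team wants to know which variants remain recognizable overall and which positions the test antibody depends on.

Each reading arises when antibody and enzyme form a complex that adds fluorescence to the background. Write this as F = b + aC, where C is the complex concentration, a is the response per unit of complex, and b is the mock signal. Subtraction removes b, and division by wild type removes a. Thus 100 × (mutant − mock)/(wild type − mock) gives complex formation as a percentage of wild type.

This ratio describes the molecules as presented to the antibody. For a membrane glycoprotein extracted with detergent and enriched on lectin, those molecules might differ in exposure or composition from the population in cells. Retained binding would then need confirmation on membrane-associated protein. Lysozyme is naturally soluble and was measured in solution, so that concern does not apply, and the ordinary analysis follows.

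First, confirm from a wild-type titration that the reagents were used in the linear range. At saturation, weaker binding could yield almost the same C.

Second, calculate the percentage for every variant and antibody. In crude samples, expression below about 40% of wild type would warrant exclusion because less antigen also lowers C. Matching the purified concentrations has already removed that source of variation.

Third, consider what widespread structural damage predicts. It should reduce C at several independent sites together, so flag possible global misfolding when all conformational antibodies fall below 50%. Repeat borderline measurements, and use enzyme activity as supporting evidence if needed, remembering that a folded enzyme can be inactive.

Fourth, a local change should affect one site selectively. Among unflagged variants, select those below 25% for the test antibody and above 75% for the controls.

Finally, locate these positions on the lysozyme structure. Exposed clusters are plausible contacts, while buried residues may hold the site in shape. Report them as candidate epitope residues from the existing measurements.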